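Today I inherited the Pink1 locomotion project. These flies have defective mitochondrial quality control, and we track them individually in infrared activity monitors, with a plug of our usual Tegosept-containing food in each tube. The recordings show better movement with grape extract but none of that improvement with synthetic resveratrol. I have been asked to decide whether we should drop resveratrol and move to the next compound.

I can't drop it yet. Tegosept can stress mitochondria and might cancel the pure compound's benefit while the extract still works. I'll prepare fresh tubes with and without Tegosept, each offering vehicle, resveratrol or extract at unchanged doses, and note any mold. Healthy flies get every diet too, to expose mild toxicity. I'll calculate resveratrol minus vehicle activity on each food, then estimate the difference between those benefits and its uncertainty across independent cohorts. A larger benefit without Tegosept would indicate masking. The precedent is only survival in one mutant, so movement needs this direct check.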